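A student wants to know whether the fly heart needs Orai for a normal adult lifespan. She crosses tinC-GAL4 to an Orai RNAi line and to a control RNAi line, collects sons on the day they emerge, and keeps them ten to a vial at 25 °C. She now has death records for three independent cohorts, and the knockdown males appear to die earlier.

**When can wings distort such a comparison?**

Knocking down Stim or Orai with 4xhand-GAL4 damages wings, probably through the wing hearts, and can inflate the lifespan deficit roughly 2.5-fold. Those crosses require removing both wings from all flies, controls included, on eclosion day.

**Does that apply here?**

No. She used tinC-GAL4, which spares the wings, so her intact flies are suitable.

**How should she proceed?**

She should plot Kaplan–Meier curves, subtract the knockdown median from the control median within each cohort, and report the deficit with its uncertainty, without any wing adjustment.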